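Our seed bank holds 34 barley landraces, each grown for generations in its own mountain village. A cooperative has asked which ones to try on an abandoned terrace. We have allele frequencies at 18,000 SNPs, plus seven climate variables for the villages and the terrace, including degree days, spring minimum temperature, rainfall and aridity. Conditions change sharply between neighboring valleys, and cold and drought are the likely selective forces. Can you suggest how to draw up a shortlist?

Landrace frequencies reflect shared ancestry plus generations of selection by climates whose features come bundled together. A latent factor mixed model accounts for ancestry, but with only 34 villages it cannot cleanly untangle seven related predictors at once. Its coefficient errors can leave you worse off than simply matching climates. As your drivers are probably measured, accept some double-counting in return for steadier estimates.

First, center and scale the village climates, and apply those constants to the terrace. Pick the number of latent factors from a PCA of the genotypes. Next, fit seven models with one climate variable apiece, retaining every SNP that passes quality and frequency filters. Collect the effects in an 18,000 by 7 matrix B. For each landrace, let d be terrace climate minus village climate, and compute the geometric offset dᵀBᵀBd/18,000. Shortlist the smallest values, without treating them as probabilities.

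Support comes from simulations of choosing sites for a source, so choosing sources is an extrapolation. Compare your shortlist with one from squared climate distance, and sow candidates from both where they differ.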